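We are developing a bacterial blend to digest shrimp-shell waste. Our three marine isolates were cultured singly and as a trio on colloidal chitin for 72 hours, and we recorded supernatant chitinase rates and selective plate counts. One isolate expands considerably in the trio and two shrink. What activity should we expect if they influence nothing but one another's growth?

One monoculture density per isolate cannot settle that. Chitinase may stop accumulating in proportion to cell number, in which case scaling by activity per cell makes the expanding isolate look suppressed and the shrinking ones look stimulated.

Build a calibration for every isolate, including the good growers. Obtain pure cultures whose final densities span the single and trio counts, always with the same starting chitin and a 72-hour harvest. Fit rate to density n using V(n) = un/(K + n), where u is maximal activity and K is the half-saturation density. Try a straight line through the origin too, since saturation needs testing in your system.

Read each curve at that isolate's trio count and add the three values. This is your expectation, P. It holds only if the enzymes act additively, so check mixed monoculture supernatants, correcting for dilution. Chitin-degrading enzymes can be synergistic.

Also show the simple total of monoculture rates, which may predict just as well. The curves earn their place by separating causes. With S as their total at monoculture counts, P − S measures the growth effect, and observed activity minus P measures apparent secretion change. Report both with errors, since they can partly cancel.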